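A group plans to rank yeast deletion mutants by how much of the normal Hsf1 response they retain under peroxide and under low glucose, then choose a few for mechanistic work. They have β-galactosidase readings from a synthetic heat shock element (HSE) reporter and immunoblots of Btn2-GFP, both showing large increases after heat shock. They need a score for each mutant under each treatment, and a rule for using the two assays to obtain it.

A reporter's signal results from a stress acting through a particular promoter, protein and assay. Write its fold induction as F(r,s) = treated signal / matched mock signal, for reporter r and stress s.

Nothing forces F(r,heat) to predict the other values. HSE-lacZ can respond to peroxide yet stay near 1 in low glucose, while Btn2-GFP can do the reverse. In that case, requiring both to respond retains neither stress, whereas accepting either retains both.

Now define the retained response as R = (F in mutant − 1) / (F in wild type − 1). With a blind reporter, the denominator approaches zero and the ranking becomes noise.

The procedure follows. First measure wild-type F for every pairing at OD600 0.2-0.8, varying dose and time. Calculate R only for pairings with clear, reproducible induction. Because other factors also contribute to F, mutate the promoter's HSEs to test Hsf1 dependence. Because a broken reporter also lowers R, show that a second stress still induces it in the mutant, remembering that some deletions remove the heat response.

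Support for these particular blind spots is thin and mixed, so rely on your own table.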